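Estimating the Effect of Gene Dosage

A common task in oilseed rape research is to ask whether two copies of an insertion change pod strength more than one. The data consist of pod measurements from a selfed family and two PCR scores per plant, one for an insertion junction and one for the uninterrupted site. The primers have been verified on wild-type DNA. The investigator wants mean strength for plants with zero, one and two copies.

Means calculated directly from these scores may count two-copy plants in the one-copy class, making an additive effect look dominant. Oilseed rape has two related subgenomes. When both target alleles are interrupted, primers that behaved well on wild-type DNA can amplify the homeolog, producing an apparently intact allele. How often this happens is not established, so check each locus before fitting a model.

1. Count the classes. Under disomic inheritance, one third of carriers should be homozygous, and the probability of none among n carriers is (2/3)^n.
2. Most importantly, sequence the uninterrupted-site product from plants scored as having one copy. Compare it with both subgenomes. Target sequence supports the score, whereas consistent homeolog bases suggest two copies.
3. Where reads are off target, redesign the primers with their 3' ends on distinguishing bases. Confirm that suspected homozygotes lose the band and hemizygotes retain it, then rescore the family and calculate the means.

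If reads are on target and homozygotes remain absent, the insertion may be abnormal. Estimate the dosage effect with another line.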